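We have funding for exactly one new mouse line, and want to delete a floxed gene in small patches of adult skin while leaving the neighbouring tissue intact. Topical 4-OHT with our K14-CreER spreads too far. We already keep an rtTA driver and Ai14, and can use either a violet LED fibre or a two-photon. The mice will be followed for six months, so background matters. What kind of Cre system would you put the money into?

I'd fund a tetracycline-responsive, light-activated Cre, inserted as a single copy at a safe harbour such as TIGRE. Provided your rtTA is active in basal keratinocytes, dox restricts when the enzyme is present and light restricts where it works. That matters over six months, as a constitutively expressed version would steadily accumulate dark recombination. Avoid Rosa26, where Ai14 sits.

My first choice would be a Magnet-based split Cre such as PA-Cre 3.0, because that family has worked in mice. It prefers about 470 nm, so budget for an inexpensive blue LED. PhoCl-Cre suits your violet source and is less sensitive to room light, but is less proven in vivo. For that, use full-length Cre-PhoCl-ERT2-ERT2, where one cleavage removes both cytoplasmic anchors and background can be low at single copy. With PhoCl and ERT2 on both sides, Cre can fail to recombine once integrated, possibly because it needs two cleavages. Compare the Magnet and PhoCl systems as integrated constructs in keratinocytes before committing, and check repositories for an existing line.

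Give dox for three to five days (for PhoCl, titrate to the lowest, briefest dose that works, to limit leak), illuminate shaved telogen skin through an opaque mask, then withdraw dox and keep the area covered for several days. Use the fibre for routine patches, since two-photon activation needs much more optimisation and may not convert PhoCl at all. Follow untreated and dox-only littermates for the full six months, and confirm deletion directly, because Ai14 recombines more readily than most floxed alleles.

Before spending anything, pilot photocaged 4-OHT with your K14-CreER. The released drug can still diffuse, but if the borders are sharp enough and background is low, you won't need a new line.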